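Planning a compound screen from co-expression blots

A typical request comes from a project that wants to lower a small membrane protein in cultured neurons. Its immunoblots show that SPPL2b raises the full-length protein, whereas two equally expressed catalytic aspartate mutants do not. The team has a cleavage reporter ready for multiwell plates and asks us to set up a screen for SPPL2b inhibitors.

The protein rises intact, and only aspartate mutants link that rise to catalysis. Those residues may also bind and protect it, in which case a cleavage screen would select for the wrong property.

1. Obtain a normally expressed, correctly localized PAL-motif mutant that is inactive on the reporter. It removes cleavage while sparing both aspartates.
2. Repeat the blots with all constructs and compute R = (mutant − vector)/(wild type − vector) from normalized levels. Include replicate uncertainty, because nonsignificance does not demonstrate equal effects.
3. Run co-immunoprecipitations, corrected for recovered target, because any of these mutations might weaken binding.
4. Proceed with the cleavage screen if all inactive mutants bind but lose the effect, since that favors proteolysis.
5. Screen on target abundance if any inactive mutant has R near one, since stopping cleavage alone will not suffice. Do likewise if all lose both effect and binding, since the mechanism remains unknown.
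6. Confirm hits on the endogenous protein in neurons, because this reasoning rests on overexpressed mutants of one protease with one partner.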